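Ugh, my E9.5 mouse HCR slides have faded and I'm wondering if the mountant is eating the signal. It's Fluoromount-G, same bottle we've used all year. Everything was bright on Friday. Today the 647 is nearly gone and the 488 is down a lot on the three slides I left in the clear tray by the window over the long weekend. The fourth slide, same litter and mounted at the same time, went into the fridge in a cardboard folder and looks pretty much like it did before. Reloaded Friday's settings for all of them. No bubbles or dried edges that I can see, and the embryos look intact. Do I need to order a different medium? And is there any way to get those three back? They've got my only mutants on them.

You don't need a different medium. This is almost certainly bleaching from the window, since the fridge slide had the same mountant and stayed bright. Bleached dye won't recover, but the RNA may well survive, so restaining has a reasonable chance.

1. Put the slides in the dark at 4°C, then image the mutants with more averaging, a wider pinhole and higher gain. The remaining 488 may be usable.
2. Trial the rescue on your least valuable faded embryo, ideally a wild type. Remove any sealant and soak in PBS until the coverslip slides off unaided, overnight if needed. Fluoromount-G is water soluble, so don't pry.
3. Wash well in 5x SSCT and add fresh, snap-cooled hairpins overnight, using the same amplifiers and dyes. The existing polymers may extend, making this a gentle first attempt.
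4. If that's weak, repeat from hybridization with fresh probes, skipping proteinase K. Old probes may still occupy the sites, so the fallback is stripping with RNase-free DNase I, washing thoroughly and reprobing. This also removes the DNA that DAPI stains.

Treat the mutants once the trial works, with control littermates alongside. Expression patterns should be interpretable, but don't compare intensities with the fridge slide. If you took images on Friday, use those for quantification, and set up another mating now as insurance.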